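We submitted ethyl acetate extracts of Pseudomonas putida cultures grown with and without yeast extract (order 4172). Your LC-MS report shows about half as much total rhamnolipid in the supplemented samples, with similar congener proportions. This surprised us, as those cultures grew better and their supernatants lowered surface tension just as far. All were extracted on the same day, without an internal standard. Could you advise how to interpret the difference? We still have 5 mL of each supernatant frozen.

Please treat the twofold difference as provisional. We would first suspect extraction loss, since yeast extract peptides promote an interphase, a layer between the liquids that can survive centrifugation and probably traps rhamnolipid. Did you see one? Yeast extract may also have suppressed ionisation, and without an internal standard we cannot distinguish either effect from lower production. A real decrease is also plausible, because richer medium can favour growth over rhamnolipid synthesis. Surface tension does not settle this, as it plateaus above the critical micelle concentration, typically tens of mg/L.

The quickest check is for us to rerun the extracts at 1:5 and 1:20 dilution. If the gap narrows after correcting for dilution, suppression is responsible for at least part of it.

To test recovery, thaw and mix the supernatants well and take two 0.5 mL portions of each. Spike one with rhamnolipid standard, roughly doubling the expected amount. Adjust both to pH 3, checking each because yeast extract adds buffering. Too much or too little acid can enlarge the interphase, and with yeast extract it may persist regardless. Extract three times with equal volumes of ethyl acetate, centrifuging to break emulsions, and keep any interphase. Send us the extracts and their volumes, some of the standard and 1 mL of each untreated supernatant. We will compare each extract with its supernatant, since the leftover water can be depleted even when recovery is poor. A gap that persists in the supernatants, with suppression excluded, is real, while unequal spike recovery would call for quantifying them directly by standard addition.

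Meanwhile, you could measure surface tension on serial dilutions, using uninoculated media as controls. If the supplemented samples really contain half as much, they should leave the plateau about one twofold dilution earlier.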